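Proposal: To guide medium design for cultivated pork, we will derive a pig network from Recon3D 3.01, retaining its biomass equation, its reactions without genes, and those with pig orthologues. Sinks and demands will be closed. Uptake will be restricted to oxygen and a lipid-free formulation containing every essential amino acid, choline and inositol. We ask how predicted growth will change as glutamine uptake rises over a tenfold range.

Review: A missing essential amino acid would be most readers' first fear, but the formulation covers them all. My concern is that an inherited objective will have to be met without its inherited inputs. Reconstructions often describe a family of molecules by one abstract species. If that species was only ever fed from outside, no quantity of real nutrient will replace the feed.

The human parent has exactly this defect. It makes fatty acyl-CoAs, but cannot turn them into Rtotal, Rtotal2 and Rtotal3, the abstract chains of its phospholipids, and its default growth relies on a triglyceride sink working as a source. Selecting reactions by orthology is unlikely to cure that. I therefore expect a flat line at zero, which could be mistaken for evidence that pig cells need a lipid supplement.

Please test the draft for production of lysophosphatidic acid and the biomass phospholipids before the glutamine series. If they are blocked for want of generic chains, leave the sink shut and add a reversible cytosolic reaction converting one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. Make Rtotal-CoA interconvertible with both other forms. Use measured pig fatty acid proportions if available, keeping CoA balanced. Show that every donor is producible, since one blocked donor disables the pool and pigs cannot make linoleate. Finally, confirm growth, and verify that neither ATP nor carbon appears when all uptake is shut.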